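A gene editor naturally assumes that a control clone, taken through selection with its gene intact, is normal. Yet such clones can, for unknown reasons, make far less of the protein than their parents. A knockout compared with them may seem to have lost little.

Fly researchers likewise trust an inactive form of the toxin that they use to silence neurons. It can weaken behaviour by itself, possibly through indirect toxicity, so the total deficit is understated. Each control lies partway towards the experimental condition.

**Exercise**

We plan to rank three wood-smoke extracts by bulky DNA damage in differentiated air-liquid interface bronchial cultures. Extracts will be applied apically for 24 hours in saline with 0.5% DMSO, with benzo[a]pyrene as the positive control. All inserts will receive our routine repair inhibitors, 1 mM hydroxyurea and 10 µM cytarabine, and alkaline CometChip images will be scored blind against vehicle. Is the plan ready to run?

**Solution**

The only baseline is a culture that spends a day in two active drugs. When a reference shares part of the outcome, differences from it can shrink. The drugged vehicle inserts correspond to the depleted clone and the impaired flies, and a mildly damaging extract could disappear into their background and be ranked harmless. Unlike a poor clone, however, the inhibitors cannot be discarded, since they turn adduct repair into measurable breaks.

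The plan therefore needs a pilot. Differentiated bronchial cultures tolerate less repair trapping than monolayers, and the routine mixture raises their control damage. Nobody knows why they are more susceptible.

Centre a twofold series on 0.25 mM hydroxyurea and 2.5 µM cytarabine, supplied basally throughout exposure, and include inhibitor-free inserts. At each level, compare vehicle with about 0.57 µg/cm² benzo[a]pyrene. Rank the extracts only once you have a pair that reveals this positive control without cytotoxicity and keeps vehicle tail DNA at or below 20–30%.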